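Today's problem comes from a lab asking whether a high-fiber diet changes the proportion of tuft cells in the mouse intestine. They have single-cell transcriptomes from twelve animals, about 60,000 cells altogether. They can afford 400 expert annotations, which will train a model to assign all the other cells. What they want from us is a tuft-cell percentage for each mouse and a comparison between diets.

Every one of those percentages inherits the classifier's mistakes, so our first decision is which cells teach it.

You might try to avoid doublets by annotating only cells of middling ambiguity, say at the 75th percentile. Resist that. On doublet-filtered data, this generally falls behind random sampling, while choosing the most ambiguous cells comes out ahead. Rare types may sit in the tail you would skip, but that is only a hypothesis.

So remove doublets as a separate step. Seed the training set with about twenty cells, rotating among expected types and picking the strongest remaining marker expresser each time. Train a random forest on roughly twenty principal components. Turn each unlabeled cell's class probabilities into an entropy, H = −Σ p log₂ p, and give your expert the ten highest, with permission to reject suspicious profiles. Refit after each batch until the budget is gone.

Confirm that tuft cells actually entered the training set, because a model can confidently mistake an unseen type for a familiar one. Then calculate the percentages and compare diets, treating mice as your replicates.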